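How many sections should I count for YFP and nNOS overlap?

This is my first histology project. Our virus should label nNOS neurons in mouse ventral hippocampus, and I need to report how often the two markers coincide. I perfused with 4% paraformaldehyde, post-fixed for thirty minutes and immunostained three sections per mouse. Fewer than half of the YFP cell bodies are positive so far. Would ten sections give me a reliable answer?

Top answer: Extra sections cannot reveal nNOS that the fixative has hidden. Despite your short post-fix, exposure to 4% may have cost you around half your positives.

Give the next brains only a brief fixation in 1% paraformaldehyde, just long enough to preserve morphology and YFP. This effect has not been widely tested, so include leftover sections in the same staining run. Divide double-labeled cell bodies by total YFP cell bodies per mouse. That fraction is a floor, as some neurons stain only in processes. Expect pyramidal cells to become positive too.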